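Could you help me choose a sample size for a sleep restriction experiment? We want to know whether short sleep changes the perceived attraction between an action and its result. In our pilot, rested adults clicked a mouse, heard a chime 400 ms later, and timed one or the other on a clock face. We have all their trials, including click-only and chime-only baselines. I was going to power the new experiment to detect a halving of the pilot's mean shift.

First find out what that shift consists of. Reporting the wrong event on 3% of trials would move each mean inward by about 12 ms at your delay. You could end up powering a study of mistakes, which sleep loss might itself increase.

1. Express the untrimmed pilot reports relative to the click. Fix each person's normal densities, fA and fO, from their baselines, adding 400 ms for the chime.

2. Fit click judgments with (1 − p)fA + p·fO, swapping the densities for chime judgments and sharing p.

3. Also fit the null, with p = 0, and causal-inference models, which integrate the two times according to the probability that they are linked. Compare AIC within each person, calling differences under about 2.5 ties.

4. Recalculate the shift and its variability without the people favoring false reports. Base your target on that, and recruit extra to cover exclusions.

5. Simulate the planned experiment to check power and model recovery. Your rested error rates may not carry over, so try higher ones too.

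Preregister the same comparison for both sleep conditions, with results shown before and after exclusion.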